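A cell biologist would naturally assume that cells which stop binding antithrombin have lost the sugar modification that it detects, 3-O-sulfate on heparan sulfate. But antithrombin recognizes only certain sulfated motifs. Deleting one enzyme can abolish binding while leaving most of the modification, as mass spectrometry reveals.

Someone buying an antibody against a shared domain of the fly protein Mmp1 would likewise expect it to detect every splice form. One form nevertheless escapes, probably because the true binding site lies in an adjoining variable region. In each case, a family of molecules is judged by a feature that only some members possess. Consider a worked case.

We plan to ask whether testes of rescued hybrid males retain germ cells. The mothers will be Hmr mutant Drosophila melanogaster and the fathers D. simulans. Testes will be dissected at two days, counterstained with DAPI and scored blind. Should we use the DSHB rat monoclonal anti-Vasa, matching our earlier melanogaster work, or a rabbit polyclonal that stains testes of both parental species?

The family here has two members, one from each parent, and a reagent that recognizes only one will read low wherever the other predominates. The monoclonal corresponds to antithrombin, and simulans Vasa to the unseen motifs or splice form. Populated testes might be classed as empty. The analogy cannot tell us, however, which allele a given cell expresses.

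That is known for ovaries, from a single cross. The monoclonal detects melanogaster but not simulans Vasa, and only simulans Vasa is detectable from the hybrid germarium through stage 3. Testes may or may not follow suit, so choose the polyclonal, which does not depend on the answer. Set the exposure on hybrid tissue, allowing for weak signal. Co-stain a subset with the monoclonal: among polyclonal-positive testes, the fraction that it leaves dark estimates its miss rate. Call a testis empty only after confirming that alpha-spectrin staining shows no spectrosomes or fusomes.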